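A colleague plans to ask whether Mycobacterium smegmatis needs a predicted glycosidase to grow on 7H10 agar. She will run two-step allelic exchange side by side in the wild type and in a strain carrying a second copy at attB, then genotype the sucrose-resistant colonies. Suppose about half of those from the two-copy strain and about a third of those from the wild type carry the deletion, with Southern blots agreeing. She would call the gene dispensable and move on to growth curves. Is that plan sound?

Yes, it is. A strain with two copies, a merodiploid, can mislead when it is the only background that yields the deletion. People then call the gene essential, although the mutant may be able to grow and simply was not isolated. That happens with pdtaS in M. smegmatis, and in such a case one swaps the integrated copy for an empty vector, with a gene-carrying vector as the control.

Here, however, a third of the colonies from the wild type would carry the deletion. Those cells never had a second copy, and they grew into colonies. They already answer the question that a swap would ask, so she can follow her routine.

1. Streak several deletion colonies from the wild-type background to purity, preferably from independent single-crossover clones.
2. Check that they have lost the delivery plasmid's resistance marker, as expected after the second crossover.
3. Document the genotype of the purified stocks. PCR across the locus should give the shortened product, PCR within the deleted region should give none, and the Southern blot should show no intact copy. Include wild-type DNA as a control.
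4. Freeze the verified isolates, and record how many colonies were screened and how many were deleted in each background. The gap between a third and a half has no bearing on whether the mutant is viable.
5. Grow the mutant and its parent in replicate cultures from matched starting densities, and compare lag, doubling time and final density. A viable mutant can still have a defect.
6. If a difference appears, put the gene back and check that normal behaviour returns before attributing the phenotype to it.

The plan is approved as written. With those counts, she should report the glycosidase as dispensable on 7H10 and start the growth curves with the directly obtained mutant.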